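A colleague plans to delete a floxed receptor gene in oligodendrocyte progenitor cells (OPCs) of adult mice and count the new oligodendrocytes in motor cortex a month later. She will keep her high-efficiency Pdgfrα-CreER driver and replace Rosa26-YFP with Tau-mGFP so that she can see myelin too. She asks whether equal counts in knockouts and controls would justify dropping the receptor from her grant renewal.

This cross cannot support that decision. Although reportedly OPC-specific with Rosa26-YFP, her driver gives uncountably widespread labeling with Tau-mGFP, an unexplained problem known from one colony. She should trace with the separate, less efficient Pdgfrα-CreERT2 line, first piloting it for resolvable cells and nearly blank vehicle controls. That line deletes in only some OPCs, so equal counts could hide an effect. She should keep the receptor in her renewal until she has also compared EdU-positive, CC1-positive cell densities in EdU-treated mice carrying the efficient driver without Tau-mGFP.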